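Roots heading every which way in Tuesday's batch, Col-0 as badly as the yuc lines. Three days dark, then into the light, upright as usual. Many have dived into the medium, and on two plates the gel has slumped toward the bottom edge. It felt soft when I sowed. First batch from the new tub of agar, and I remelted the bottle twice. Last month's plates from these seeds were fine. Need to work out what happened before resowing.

The gel is almost certainly my problem. Soft, slumping agar lets roots dive and wander, and Col-0 failing too argues against the seeds or genotypes. The likeliest cause is a weaker new agar, followed by hydrolysis from remelting twice, especially if the pH was low. A weighing error or poorly mixed bottle comes next.

To separate these, I'll make small batches with the new agar at 1% and 1.2%, plus the old or a borrowed agar at 1%, all at pH 5.7. I'll pour half fresh and half after two remelts, then stand them upright overnight. Softness only after remelting implicates the heating, while soft fresh plates implicate the tub.

I'll resow on whichever holds firm, autoclaved once and swirled before pouring, and replace the tub if none of its plates do. Tuesday's batch stays unscored.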